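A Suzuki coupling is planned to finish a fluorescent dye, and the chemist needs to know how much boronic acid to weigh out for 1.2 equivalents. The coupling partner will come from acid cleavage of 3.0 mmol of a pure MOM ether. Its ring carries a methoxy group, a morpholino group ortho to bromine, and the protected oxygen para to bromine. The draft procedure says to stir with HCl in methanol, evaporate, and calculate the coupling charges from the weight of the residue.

The charge depends on how much aryl bromide survives, so begin with how the residue forms. The donor groups make the carbon bearing bromine easy to protonate, and halide can probably then remove the bromine:

ArBr + HX ⇌ ArH + BrX

If X is chlorine, a chlorinating mixture results. The residue can then contain ArH, which cannot couple, and ArCl, which couples sluggishly. Weighing counts both as bromide. If X is bromine, the released Br₂ can restore ArBr. The acid should therefore be HBr.

Cool the substrate in 30 mL of dry methanol to −60 °C and slowly add 0.90 mL of acetyl bromide. Stir for 30 minutes, then for about 12 hours at room temperature. Once conversion is complete, evaporate to the hydrobromide. Support for this procedure is limited, so pilot it, checking by LC-MS for ions 78 and 44 units below the product's ⁷⁹Br ion.

Find n, the number of HBr units, by halide analysis. Then mmol of partner = mass in mg / (free-base molar mass + 80.91n). Multiply by 1.2 for the boronic acid, and allow extra base to neutralize the salt.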